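When several things feed one measurement, naming it after one exaggerates that contributor. Water microbiologists count mycobacteria as the colonies that grow after a disinfectant treatment. Some other bacteria survive too, and in stagnant water they can dominate the plates, so the highest counts may be the least trustworthy until colonies are identified.

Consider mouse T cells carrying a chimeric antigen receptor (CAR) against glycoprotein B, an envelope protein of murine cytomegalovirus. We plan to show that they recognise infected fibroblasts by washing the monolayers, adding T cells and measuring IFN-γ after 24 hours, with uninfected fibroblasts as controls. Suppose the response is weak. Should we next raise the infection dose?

Like the agar, this readout accepts more than one contributor, and enriching for the wanted one enriches its rival. Infected fibroblasts correspond to the mycobacteria, and virions released after washing to the other survivors. Free virions can activate a glycoprotein B CAR by themselves. A stronger response at a higher dose could therefore be credited to cells that are barely recognised, while the uninfected control stays negative.

Cytokine rising with dose does not establish infected-cell recognition. First give 50,000 T cells purified virions, at zero and 0.5–8 infectious units per cell, for 24 hours without fibroblasts. Include irrelevant-CAR and non-transduced cells: a response confined to the specific CAR indicates virion recognition. Then choose the coculture day by staining unpermeabilised targets, and claim cell recognition only if surface antigen is accompanied by independent evidence such as specific lysis.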